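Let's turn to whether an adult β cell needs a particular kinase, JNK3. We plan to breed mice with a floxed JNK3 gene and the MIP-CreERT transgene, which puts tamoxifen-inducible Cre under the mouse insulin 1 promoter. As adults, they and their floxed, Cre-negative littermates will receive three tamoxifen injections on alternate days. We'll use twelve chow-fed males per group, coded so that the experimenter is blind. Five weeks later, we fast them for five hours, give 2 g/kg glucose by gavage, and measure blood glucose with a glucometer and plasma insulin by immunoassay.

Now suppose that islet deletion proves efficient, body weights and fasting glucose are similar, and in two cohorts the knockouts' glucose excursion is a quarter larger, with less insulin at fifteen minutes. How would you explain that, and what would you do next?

Your groups differ in carrying MIP-CreERT as well as in losing JNK3, so I would first ask what the transgene can do alone. It includes a human growth hormone minigene that is expressed in islets and can activate prolactin receptors, altering serotonin production and β cell mass. To explain your result, though, it would have to reduce early insulin and enlarge the excursion by a quarter. This line generally has near-normal glucose tolerance on chow, with its clearest effects appearing under metabolic or toxic stress and tending towards protection. It needs a control, but is the less likely explanation here.

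Leaky recombination before tamoxifen would undermine the claim of an adult requirement only if it affected a substantial share of β cells, and background CreERT activity usually affects a small minority. Tamoxifen itself can disturb metabolism, but both groups receive it and have five weeks to recover, so it is unlikely to create this difference.

I would therefore read the result as evidence that adult β cells need JNK3 for a full early insulin response to oral glucose, at least in males. Lower insulin despite higher glucose points to inadequate secretion, since insulin resistance alone would tend to raise insulin. It does not yet distinguish impaired glucose sensing, weaker incretin action and fewer β cells. Next, compare oral and intraperitoneal glucose challenges, adding tamoxifen-treated MIP-CreERT mice without floxed alleles and a test before induction to confirm the attribution. Then perifuse isolated islets with glucose, with and without GLP-1 or GIP, followed by KCl, and measure insulin content and β cell mass. A mainly oral defect with weak incretin responses in isolated islets would implicate incretin signalling, while a defect by both routes would point towards glucose responsiveness or secretory capacity.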